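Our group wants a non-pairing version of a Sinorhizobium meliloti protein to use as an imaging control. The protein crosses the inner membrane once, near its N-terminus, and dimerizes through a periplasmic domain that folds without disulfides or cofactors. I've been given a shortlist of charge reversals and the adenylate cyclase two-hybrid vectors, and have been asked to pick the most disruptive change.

Preserving native topology could cost me my best candidate, since membrane-bound hybrids may signal strongly despite a broken contact. So the anchor has to go. I'll replace the tail and transmembrane segment with T18 or T25, retain everything downstream, and add no export signal. Both hybrids will then be cytoplasmic, and both will carry the reversal. Provided the unmutated pair signals well above empty vectors, I want a variant that loses colour yet remains abundant on a western blot. That loss counts even if its full-length counterpart looks perfectly normal.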